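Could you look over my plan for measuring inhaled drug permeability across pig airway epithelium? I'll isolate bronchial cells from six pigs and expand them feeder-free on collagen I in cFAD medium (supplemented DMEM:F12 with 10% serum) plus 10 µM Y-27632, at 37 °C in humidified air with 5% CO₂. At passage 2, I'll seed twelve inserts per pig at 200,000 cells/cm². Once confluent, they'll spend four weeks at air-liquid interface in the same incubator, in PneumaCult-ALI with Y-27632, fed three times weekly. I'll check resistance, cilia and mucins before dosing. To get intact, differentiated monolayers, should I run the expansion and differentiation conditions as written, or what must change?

The cell budget is undemanding. Assuming 12 mm inserts, twelve at 200,000 cells/cm² require about 2.7 million cells per pig. Even a few hundred thousand attached basal cells would supply that in three or four doublings, so exhaustion by passage 2 is unlikely. The seeding density is also near full coverage, leaving little growth to accomplish before airlift.

Feeder-free growth in 10% serum deserves scrutiny, since serum can encourage fibroblasts and squamous differentiation. However, cFAD supplies epithelial growth support, collagen promotes attachment, and Y-27632 helps preserve proliferating basal cells. Two passages allow limited time for drift, and the serum is removed for differentiation. I see insufficient reason to add feeders or replace the medium.

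Oxygen supply does not argue for a change either. A humidified incubator provides roughly 18 to 19% oxygen, close to what the bronchial surface encounters. Consumption lowers that beneath the medium during expansion, and airlift removes most of the diffusion barrier just when ciliating cells need good oxygenation. Four weeks covers the usual two to three needed for cilia to emerge, and three weekly feeds are normal for this cell mass.

The most debatable choice is retaining Y-27632 after airlift. ROCK inhibition affects junctional tension and could shift the proportions of cell types, but it does not inherently prevent mucociliary differentiation, which the medium and air exposure strongly drive. It also supports survival and attachment, so withdrawal is not an assured improvement for pig cultures that must remain continuous for a month. The planned resistance, cilia and mucin checks directly address the failures that would matter.

Run the expansion and differentiation conditions as written. I am reasonably confident that they will give intact, differentiated epithelia suitable for dosing, with the ordinary variation between pigs.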